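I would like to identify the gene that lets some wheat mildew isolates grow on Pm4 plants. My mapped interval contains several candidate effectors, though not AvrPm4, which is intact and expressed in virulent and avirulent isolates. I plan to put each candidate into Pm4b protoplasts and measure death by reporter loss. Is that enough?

No, because this virulence maps to a suppressor, SvrPm4, which causes no death with Pm4b alone. First confirm that AvrPm4 kills your Pm4b protoplasts. Then add each candidate's virulent and avirulent alleles separately, with and without AvrPm4, balancing DNA with GUS plasmid. In cells stably overexpressing Pm4b, one virulent isolate's SvrPm4 allele reduces death and an avirulent isolate's does not, though other variants still need testing. Pursue the candidate whose virulent allele, unlike its counterpart, leaves more cells alive than receptor plus AvrPm4 only.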